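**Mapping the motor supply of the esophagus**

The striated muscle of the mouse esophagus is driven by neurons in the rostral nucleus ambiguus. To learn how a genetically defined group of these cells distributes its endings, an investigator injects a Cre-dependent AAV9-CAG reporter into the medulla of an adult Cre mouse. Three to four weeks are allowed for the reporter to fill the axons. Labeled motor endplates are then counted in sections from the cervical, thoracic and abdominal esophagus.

Diluting the virus to about 1–2 × 10¹² vector genomes (vg)/ml, usually tenfold in cold sterile PBS, is the most important step. Long axons seem to call for concentrated stock, but AAV in the ventrolateral medulla can produce sudden toxicity two to three weeks later, before tissue is due for collection. The mechanism is unknown, although local circuits govern breathing, swallowing and blood pressure.

Three 50 nl deposits are spaced about 300 µm apart along the nucleus, with a five-minute wait before each withdrawal. Dose equals titer (vg/ml) × volume (nl) × 10⁻⁶, so 150 nl at 1 × 10¹² vg/ml supplies 1.5 × 10⁸ vg.

These amounts come from limited experience with cardiac tracing, and both tolerance and esophageal labeling need a full-length pilot for each lot. Weight, respiration and activity are followed daily under predefined humane endpoints, and delayed illness prompts a lower dose. Chat-Cre mice show whether the procedure can reveal esophageal endings at all. Weak signal is addressed first by immunostaining the reporter and suppressing background with 0.1% Sudan Black.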